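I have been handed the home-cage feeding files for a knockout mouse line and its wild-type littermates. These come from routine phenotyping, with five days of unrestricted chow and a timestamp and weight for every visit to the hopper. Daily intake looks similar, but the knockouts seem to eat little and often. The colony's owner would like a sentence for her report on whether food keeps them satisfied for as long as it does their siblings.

My first thought is minutes of pause per gram of meal, but that would flatter the nibblers. Their small meals land on food still in the gut, and even their baseline wait gets divided by a small number. I need the amount on board when each pause begins.

I'll start each mouse at zero after a long break and update fullness at every bout: x = max(0, √x_previous − k × gap/2)² + grams, where gap is the time since it last ate. I shouldn't borrow a rat's emptying constant, so I'll pick the k that best predicts held-out wild-type intervals, use it for both genotypes, and rerun at 0.5 and 1.5 times that value.

Then I'll fit `interval ~ fullness * genotype + (1 | mouse)` to complete intermeal intervals, separately for light and dark. Intercepts give baseline waiting and slopes give delay per gram. I'll also compare predicted pauses at equal fullness.

Support in mice is only exploratory, so I'll check the line against a moving average and see whether it predicts better than the ratio. Any genotype difference could also reflect altered emptying.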